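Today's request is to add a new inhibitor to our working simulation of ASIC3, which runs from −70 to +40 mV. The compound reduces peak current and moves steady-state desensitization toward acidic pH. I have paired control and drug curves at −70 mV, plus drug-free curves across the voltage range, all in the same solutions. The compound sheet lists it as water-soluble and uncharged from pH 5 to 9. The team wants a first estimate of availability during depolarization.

I will fit the shift at −70 mV and apply it to the drug-free curves at the other voltages, as usual.

I would hesitate with a charged pore blocker. Positive voltage drives amiloride out of ASIC3, and its desensitization shift almost disappears while its other gating effects remain. With such a drug, each effect needs its own voltage comparison, and an extracellular mutant cannot settle the matter because it may merely alter gating. This compound, however, is neutral throughout our pH range. There is no charge for the field to expel, so that argument does not apply.

I will fit the normalized peaks to 1/[1 + 10^(n(pH50 − pH))], with separate slopes for control and drug. Control pH50 minus drug pH50 gives the shift. At each simulated voltage, I will subtract that shift from the drug-free midpoint and use the drug's fitted slope, carrying the cell-to-cell uncertainty through. The channel's own voltage dependence is already covered by our control curves. I will list the constant shift among the model's assumptions and run it.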